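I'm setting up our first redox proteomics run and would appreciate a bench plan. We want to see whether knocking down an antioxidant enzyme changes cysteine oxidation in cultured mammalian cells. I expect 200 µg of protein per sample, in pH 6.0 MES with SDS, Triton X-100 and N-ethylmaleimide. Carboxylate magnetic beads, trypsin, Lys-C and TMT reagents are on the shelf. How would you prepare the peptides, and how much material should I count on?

Most people would start by neutralizing the lysate or moving it into a familiar Tris, urea and salt buffer. You need neither. Your beads capture protein efficiently from the pH 6.0 MES and detergent mixture once ethanol is added, even with 100 mM N-ethylmaleimide (NEM). This cleanup is called SP3. Adjusting the pH adds handling, and the conventional pH 8.2 mixture is no upgrade: it loses about a fifth of pure albumin, whereas MES with 1% of each detergent loses about a tenth or less.

Here is the plan I would follow.

1. Lyse the cells in 250 mM MES, pH 6.0, containing 5% SDS, 1% Triton X-100 and 100 mM NEM. Prepare total-thiol controls in the same solution without NEM.
2. Shear the DNA, then give all tubes 30 minutes at 55 °C.
3. Assay the protein and bring 200 µg to 200 µl with its own lysis buffer. Leave the pH alone in both samples and controls.
4. Pipette in 40 µl of a 50 µg/µl bead suspension and 400 µl of absolute ethanol, and mix thoroughly.
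5. Stand the tubes on the magnet, discard the liquid and rinse the beads twice with 80% ethanol.
6. Resuspend in 50 mM HEPES, pH 7.7, since digestion does require mild alkalinity. Digest on the beads with 2 µg of trypsin and 2 µg of Lys-C. Using both reduces missed cleavages by a third or more compared with trypsin alone.
7. Transfer the digest to a fresh tube, elute once more and pool.

Count on around 100 µg of peptides or more per sample. That figure reflects losses during washing, digestion and elution too, so it is no measure of binding and no reason to change the loading pH. Size your downstream steps for 100 µg, and carry out the TMT labeling in mildly alkaline buffer.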